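A dying T cell turns the lipid phosphatidylserine outward. According to my reading, this probably pulls part of the surface enzyme ADAM10 against the membrane, which would explain why an antibody to that part nearly stops staining while the enzyme keeps working.

I also read about huntingtin deposits whose centres are dark with one antibody and bright with another. The protein is evidently there, and the first site is probably less exposed inside, by some unknown mechanism. In each case, what looks like a difference in amount is probably a difference in the antibody's access.

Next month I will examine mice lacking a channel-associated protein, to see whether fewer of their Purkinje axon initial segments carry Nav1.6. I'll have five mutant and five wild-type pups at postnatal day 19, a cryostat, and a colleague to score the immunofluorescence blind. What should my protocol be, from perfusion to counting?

I too will be comparing a target in two molecular environments, and binding can drop wherever its site is more enclosed. For membrane or deposit, read a channel fixed among its neighbours. Paraformaldehyde probably masks it, not necessarily equally in both genotypes, and my colleague would faithfully record a loss that doesn't exist.

The analogies don't choose a fixative for me. It is a particular fact that such deficits can vanish under glyoxal with a better antibody, leaving both genotypes almost fully positive. Since paraformaldehyde would oblige me to restain before claiming any reduction, I'll begin with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, for perfusion and overnight postfixation. After piloting antibodies on wild types, I'll co-stain overnight for Nav1.6 and Kv1.2. Segments within Kv1.2-positive pinceaux will be my denominator, as ankyrin-G labels too much of the granule layer.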